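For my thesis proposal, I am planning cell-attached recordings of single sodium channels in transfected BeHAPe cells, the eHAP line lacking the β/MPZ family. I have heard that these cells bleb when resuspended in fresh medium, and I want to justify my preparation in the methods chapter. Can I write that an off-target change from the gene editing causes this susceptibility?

Only with a word such as "likely". An off-target change is the leading explanation, ahead of the missing proteins, given that blebbing can continue when subunits are restored. You can state outright that fresh medium makes BeHAPe cells bleb and become unpatchable, while conditioned medium keeps them smooth. Your recordings need tight seals too, and will be slow going regardless. Write that you will wash, resuspend and replate gently in filtered medium from a culture kept a week beyond confluence, and call the susceptibility "likely off-target in origin".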